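A lizard carrying two blood parasites can give one spotless sequence trace. Primers meant for Hepatozoon prefer its relative Schellackia, whose product swamps the reaction, so the intended target goes unrecorded.

Likewise, when human gene copies are counted by PCR, a variant beneath a primer can stop one copy amplifying. Every replicate then agrees on a number that is one too low. In both assays, selective recovery leaves a tidy but incomplete answer.

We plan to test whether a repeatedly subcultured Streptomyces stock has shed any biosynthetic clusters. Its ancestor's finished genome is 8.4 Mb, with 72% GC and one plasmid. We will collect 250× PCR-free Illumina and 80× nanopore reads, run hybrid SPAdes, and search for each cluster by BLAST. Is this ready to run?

Loss would be inferred downstream of a selective step, where poor recovery imitates absence. The short-read graph is our equivalent of the primers, since SPAdes can inherit its gaps despite ample long reads. At extreme GC, probably through library bias, retained clusters could be scored as shed. Laboratories differ, with some getting nearly complete hybrids at 30–68% GC, so add this check first:

1. Assemble the long reads independently with Canu.
2. Polish with short reads using Pilon.
3. Compare both assemblies by nucleotide alignment.
4. Map raw long reads to the ancestor. Accept a loss only if they agree with the long-read assembly, ideally joining the cluster's flanks.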